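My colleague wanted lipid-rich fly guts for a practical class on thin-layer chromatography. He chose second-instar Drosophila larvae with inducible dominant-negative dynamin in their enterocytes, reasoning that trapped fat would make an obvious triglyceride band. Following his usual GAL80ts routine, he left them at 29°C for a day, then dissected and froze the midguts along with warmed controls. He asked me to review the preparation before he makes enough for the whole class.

Most people would likewise allow a day for full induction, but here that can erase the intended contrast. Dynamin inhibition loads the gut with droplets within 3 to 6 hours, and they are strongly reduced by 24, perhaps because uptake also fails. His band might be no stronger than the control's. I advised making a fresh batch on prewarmed food and dissecting both genotypes at about 6 hours. That timing comes from qualitative imaging, so he should stain siblings with Nile red and, if droplets are sparse, try earlier times first.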